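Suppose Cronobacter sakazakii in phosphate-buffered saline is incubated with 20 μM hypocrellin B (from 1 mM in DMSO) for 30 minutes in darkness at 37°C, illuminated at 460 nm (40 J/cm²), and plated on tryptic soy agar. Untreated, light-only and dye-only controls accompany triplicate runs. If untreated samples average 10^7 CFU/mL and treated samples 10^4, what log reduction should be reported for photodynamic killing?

Let's follow one cell through the tube. It first meets the dye and its solvent, and since we diluted 1 mM to 20 μM, it sits in 2% DMSO for half an hour at 37°C. Could that injure it enough to inflate our killing? To account for even one log, the solvent would have to kill 90% of the cells. Enteric bacteria generally tolerate 2% DMSO well, and a short wait in buffered saline is also mild. Our dye-only control carries the same solvent, so any such loss would show there. Our cell should reach the lamp alive, with hypocrellin associated with its envelope.

Now we switch on the light. The dye absorbs well at 460 nm and generates singlet oxygen and radicals, which attack nearby lipids and proteins. The cell's own flavins also absorb blue light, so we might wonder whether it would die anyway. At 40 J/cm², that contribution is probably small beside a thousandfold loss, and our light-only control measures it.

When the lamp goes off, singlet oxygen disappears within microseconds. The cell is diluted and spread on rich, nonselective agar, where it has a fair chance to repair sublethal damage. Failure to form a colony there is the endpoint we want.

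So we take log10(10^7/10^4) and report a 3-log reduction in viable count, or 99.9%, at 20 μM and 40 J/cm². With the dye-only and light-only counts near 10^7 CFU/mL, as we expect, we can attribute that to photodynamic killing.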